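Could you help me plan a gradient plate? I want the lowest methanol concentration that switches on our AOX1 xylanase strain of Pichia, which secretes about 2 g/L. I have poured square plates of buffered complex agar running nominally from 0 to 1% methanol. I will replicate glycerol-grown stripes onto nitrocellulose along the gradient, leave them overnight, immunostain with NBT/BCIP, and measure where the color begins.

A strong secretor on such a membrane can stain fully with no added methanol, so your stripe may have no starting point. Modest derepression after glycerol, hours of protein capture and a saturating stain probably explain this. A shallower gradient would not fix it. The evidence is slight, and vapor has not been excluded, so test your own strain first.

1. Run an empty-vector stripe beside yours as the negative control. The low end of the gradient cannot serve that purpose.
2. Put both strains on a wholly methanol-free plate in a separate incubator, since methanol diffuses and evaporates.
3. Wash off all cells and develop the membranes equally. If the empty-vector stripe colors, investigate cell phosphatases or antibody specificity.
4. If only your producer is dark at zero, stop looking for a boundary. Instead, expose cultures of matched density to defined doses and compare serially diluted supernatants by Western blot.

A weak secretor may show a transition near 0.05–0.2% methanol, but that would not establish a threshold for your strain.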